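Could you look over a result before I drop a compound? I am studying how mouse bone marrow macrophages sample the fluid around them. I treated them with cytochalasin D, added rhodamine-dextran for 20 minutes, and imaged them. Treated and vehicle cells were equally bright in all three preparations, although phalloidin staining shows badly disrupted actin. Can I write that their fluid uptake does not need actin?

Not yet. Cells can expel fluid within minutes, and an actin drug may slow both entry and exit, leaving 20-minute brightness unchanged. Repeat with a 1-minute pulse of 1–2 mg/mL dextran, which mostly reflects entry. Separately, load untreated cells for 2 hours, wash, and chase in drug or vehicle, sampling densely over the first 5 minutes. Timing varies between cell types, so keep your pulse below 0.2/k, where k is the initial fractional loss per minute. Lower 1-minute uptake with slower efflux would mean your null concealed two defects.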